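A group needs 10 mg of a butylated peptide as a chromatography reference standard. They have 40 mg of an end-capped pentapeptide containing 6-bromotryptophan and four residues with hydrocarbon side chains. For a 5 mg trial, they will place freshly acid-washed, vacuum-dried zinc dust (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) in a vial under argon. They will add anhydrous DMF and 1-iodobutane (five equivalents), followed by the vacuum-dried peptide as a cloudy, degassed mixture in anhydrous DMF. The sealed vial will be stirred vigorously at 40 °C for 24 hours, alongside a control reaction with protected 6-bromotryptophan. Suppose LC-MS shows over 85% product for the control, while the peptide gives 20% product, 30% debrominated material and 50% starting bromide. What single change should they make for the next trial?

The control shows that the zinc, catalyst and solvent can support this coupling, and that a bromoindole is a suitable partner. The peptide has capped ends and no side chains likely to poison palladium. It has also been dried, which makes water a less likely culprit. Two differences remain, namely its extra amide NH groups and its failure to dissolve.

Those NH groups outnumber the butylzinc that can form, but alkylzinc iodides are weak bases that generally tolerate amides in DMF. The cloudiness is more direct evidence, since a capped hydrophobic peptide can readily aggregate through backbone hydrogen bonds. If it enters solution slowly, much of it will meet the catalyst only after the butylzinc has decayed. That would leave starting bromide, and could also favor reduction, because an arylpalladium intermediate would have little coupling partner available. I am less sure of this second link, since beta-hydride elimination from a butyl group can also cause debromination.

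Any remedy has to improve selectivity as well as conversion. At the present ratio, consuming all the bromide would give only 40% product, which is marginal for isolating 10 mg from the 30 mg left after another trial. More heat or zinc might push conversion, but could accelerate reduction too.

Lithium chloride is attractive because it breaks up peptide aggregates and assists transmetalation. However, it also makes the organozinc more reactive toward NH groups and helps zinc insert into aryl bromides, which gives debrominated material after protonation. With reduction already exceeding coupling, I cannot count on a net gain. DMSO also disrupts backbone association and is compatible with organozinc couplings. It may change the catalyst's activity, but it seems the smaller gamble.

I would have them add the peptide in anhydrous, degassed DMSO instead of DMF, leaving everything else unchanged. They should first confirm that a small portion stays clear in the final solvent mixture. I am moderately confident that conversion will rise, and less confident about debromination, so the ratio of product to reduced peptide should decide whether they scale up.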